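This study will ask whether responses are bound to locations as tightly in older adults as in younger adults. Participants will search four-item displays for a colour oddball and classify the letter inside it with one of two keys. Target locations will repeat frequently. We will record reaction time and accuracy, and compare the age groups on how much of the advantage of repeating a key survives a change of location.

The conventional index crosses response repetition with location repetition on adjacent trials, and it overstates how local the priming is. In this task, a moved target gains virtually nothing from the latest response, yet gains something from responses two or more trials old. Two groups could therefore look equally specific on that index while differing in transfer.

For each age group, we will plot the switch-minus-repeat difference at lags 1 to 8, according to whether the present target location was then occupied by the target, occupied by a distractor or empty. Changed-location benefits will receive confidence intervals for lag one and for the remaining lags combined.

Each participant's complete series will then be fitted with three diffusion models having location-specific starting points and decaying updates. A response will shift the starting point at its target location alone, at all locations equally, or by an amount decreasing with distance. Colour and position priming rules will be common to all three. We will compare AIC within each group, expecting the graded model to fit best, and overlay its predictions on the plots.

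Our primary age comparison will use the graded model's mean update at other locations as a fraction of its update at the target location.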